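How can a strong barrier look weak? I've been reading about yeast in which an introduced polymerase tests access to silenced DNA. Two hours after induction, silencing blocks it strongly. With prolonged exposure the block leaks, possibly because the enzyme exploits brief openings. Generally, then, a contrast can wear away before it's measured.

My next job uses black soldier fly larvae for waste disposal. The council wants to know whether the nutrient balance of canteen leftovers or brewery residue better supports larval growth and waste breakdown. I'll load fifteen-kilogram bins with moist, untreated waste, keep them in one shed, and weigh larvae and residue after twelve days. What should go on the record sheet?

Day twelve is my prolonged exposure, and the contrast at risk is temperature. If one waste heats early and the other late, closing measurements will understate the difference. I might recommend changing the nutrient balance when the larvae had been too hot.

The yeast assay needs one well-chosen early time, but I need the full history. Substrates under one roof can stand over 20 °C apart and still converge by harvest. My sheet will have core and edge temperatures for every bin, daily from loading, alongside sampled larval weights. If those histories differ, I'll tell the council that this trial can't separate nutrition from self-heating.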